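When choosing satellite DNA probes to distinguish sex chromosomes by fluorescent in situ hybridization (FISH), people usually rank families by female/male read abundance. They expect the highest ratio to mark W and ratios near 1 to be uninformative. That ranking misses good probes. A family with no apparent sex bias can mark the long arm of Z but the short arm of W. A family with a prominent W cluster and a much smaller Z cluster can still give a ratio of roughly 1. Even the highest ratio can come from an autosomal polymorphism unrelated to sex.

The reason is that the ratio sums copies across the genome. It ignores position, is pulled toward 1 by shared autosomal copies, and shifts with autosomal differences between the sequenced individuals.

The evidence for each failure is mainly a single family in the ZW frog Physalaemus ephippifer. How much sequencing more than one animal per sex helps isn't established, but no abundance ratio can reveal a purely positional difference. The arm difference is absent in related lineages with less differentiated or undifferentiated sex chromosomes. The ratio remains useful for repeats concentrated on W with few copies elsewhere.

Start by mapping families both with and without sex bias, although the best split of probes isn't established.

1. Choose your highest-ratio family and two or three highly or moderately abundant families with ratios near 1. Include the most abundant families as candidates. They can turn out to be dispersed or on every centromere, but they also distinguish X from Y in some bugs and an owl monkey species.
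2. Hybridize each probe to chromosomes from several animals of each sex, including those you sequenced. This exposes autosomal polymorphisms that the ratio alone mistakes for sex linkage.
3. Compare signal position and strength on Z and W. A probe is working if it shows a consistent difference across animals.

After this check, the first thing to try among the remaining biased families is the most abundant in each direction. These can mark both sex chromosomes, with an extra site on some Z chromosomes. Keep rare families with a ratio of at least 2 or no male reads on your list too. Their value in frogs isn't established, but they supply W-exclusive probes in the fish Megaleporinus macrocephalus.

If an unbiased probe consistently distinguishes Z from W, or your top hit is autosomal, reserve a substantial share of your remaining probes for highly and moderately abundant families regardless of ratio. If only the biased probe works, map more biased families next, without ruling out the rest.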